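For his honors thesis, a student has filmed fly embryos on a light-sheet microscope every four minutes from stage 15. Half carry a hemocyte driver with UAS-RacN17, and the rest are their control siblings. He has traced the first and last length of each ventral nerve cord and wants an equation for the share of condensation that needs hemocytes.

First obtain embryos that lack hemocytes, using a suitable serpent allele, and confirm that even the head is empty.

Let S be length lost divided by starting length. Absence costs an amount A, so S(absent) = S(control) − A.

RacN17 leaves cells piling collagen IV into the head, with gut herniation and cord distortion costing an extra E. Thus S(RacN17) = S(control) − A − E.

The desired share, A/S(control), equals 1 − S(absent)/S(control). Substituting RacN17 inflates it by E/S(control). Because E is poorly quantified, only filming both genotypes reveals its size.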